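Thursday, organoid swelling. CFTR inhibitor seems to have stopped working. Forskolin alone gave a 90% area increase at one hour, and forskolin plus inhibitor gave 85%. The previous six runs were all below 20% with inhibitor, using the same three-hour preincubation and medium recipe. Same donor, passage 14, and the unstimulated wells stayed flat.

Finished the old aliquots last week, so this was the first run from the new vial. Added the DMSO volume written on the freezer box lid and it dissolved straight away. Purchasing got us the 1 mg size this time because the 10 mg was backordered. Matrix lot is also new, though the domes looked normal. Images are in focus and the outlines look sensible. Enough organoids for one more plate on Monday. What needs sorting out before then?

My stock is most likely ten times too dilute. The volume on the lid was presumably written for 10 mg, and I added it to 1 mg. Before Monday I need to do the following.

1. I'll recalculate the concentration from the vial label and the volume added, checking that the compound is the same. If it's CFTRinh-172, 1 mg needs about 244 µL for 10 mM, whereas 10 mg needs 2.44 mL.
2. If that confirms it, I'll order or borrow more today. Adding ten times the volume also means ten times the DMSO, so that's only a fallback if the final level stays around 0.5% or less, with matched controls.
3. I'll relabel the new aliquots and rewrite the lid with mass, volume and concentration.
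4. I'll plan triplicates of unstimulated, forskolin plus vehicle, and forskolin plus correctly dosed inhibitor, keeping the three-hour preincubation. Swelling below 20% again would settle it.

If the arithmetic turns out right, the vial itself is the next suspect, so I'll run it beside a borrowed stock known to work. The matrix is unlikely given the normal forskolin response, and only merits wells if I have some of the old lot. Today's inhibitor result gets flagged as a suspected dosing error, and I'll hold back a few organoids to expand if possible.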